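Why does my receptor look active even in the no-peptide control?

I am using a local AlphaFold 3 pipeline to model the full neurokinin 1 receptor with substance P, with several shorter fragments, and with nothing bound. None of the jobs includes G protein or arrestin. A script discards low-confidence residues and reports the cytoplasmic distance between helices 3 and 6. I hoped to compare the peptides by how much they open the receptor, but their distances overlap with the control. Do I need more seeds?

Distances like these come from structures in which every submitted residue was positioned together, including the receptor's long, disordered C-terminus. AlphaFold 3 can put that segment into the vacant transducer cavity, where it mimics a bound partner. This is possible with or without a peptide on the other side. Your script would then discard the evidence while keeping the widened helices, and extra seeds would only sample the same bias.

There is no established rate for this, so open the raw files and see whether models with an occupied cavity are wider than the rest.

The essential change is to remove everything beyond helix 8, apart from a few residues, from the input sequence. Use that identical construct in every job, including the control, and collect about 100 models per condition. Confirm that helix 8 stays helical and that a nearby endpoint behaves similarly.

If the control now narrows, the tail was probably responsible. It may stay open through training bias. Any separation among peptides gives you a prediction to check with a conformational sensor.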